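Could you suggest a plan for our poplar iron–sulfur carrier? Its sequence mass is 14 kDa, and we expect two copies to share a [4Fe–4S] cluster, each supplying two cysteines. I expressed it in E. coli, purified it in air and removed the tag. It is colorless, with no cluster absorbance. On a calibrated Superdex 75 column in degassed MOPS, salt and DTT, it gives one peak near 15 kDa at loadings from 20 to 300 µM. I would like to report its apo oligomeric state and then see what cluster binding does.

Most people would first take the gel filtration size as the apo state, and for your protein that is right. Report a monomer.

That reading becomes unsafe when a colorless protein with a shared cysteine site purifies as a dimer. A stray metal such as zinc can join the subunits without adding color, and DTT can leave the connection intact. Such a dimer needs strong chelation, a cysteine mutant and cluster add-back before it can be interpreted. Your 14 kDa chain, however, runs near 15 kDa even at the highest loading. Nothing is bridging its subunits, so you can go ahead without stripping it.

1. Record the calibration, buffer and concentration range with your assignment. It applies to the isolated protein, since partners could change its state in the plant.

2. Reconstitute a portion anaerobically with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Incubate overnight, then desalt to remove free reagents.

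3. Run loaded and unloaded protein at matched concentrations on the same column, keeping oxygen out. Follow both 280 nm and about 400 nm. If the cluster joins two subunits, you should see a colored peak near 30 kDa. Conversion is often partial, so leftover colorless monomer is no cause for concern.

4. Measure protein, iron and acid-labile sulfide in the desalted sample. Iron and sulfide should be roughly equimolar. Take these aliquots promptly, alongside the column run, because bridging clusters can decay over hours even without oxygen.

5. Estimate f, the fraction of protein in dimers, allowing for the cluster's own absorbance at 280 nm. If only the dimer carries cluster, divide the bulk iron per two subunits by 4f to obtain [4Fe–4S] clusters per dimer.

A value near one would support your model of two apo monomers coming together around one cluster.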